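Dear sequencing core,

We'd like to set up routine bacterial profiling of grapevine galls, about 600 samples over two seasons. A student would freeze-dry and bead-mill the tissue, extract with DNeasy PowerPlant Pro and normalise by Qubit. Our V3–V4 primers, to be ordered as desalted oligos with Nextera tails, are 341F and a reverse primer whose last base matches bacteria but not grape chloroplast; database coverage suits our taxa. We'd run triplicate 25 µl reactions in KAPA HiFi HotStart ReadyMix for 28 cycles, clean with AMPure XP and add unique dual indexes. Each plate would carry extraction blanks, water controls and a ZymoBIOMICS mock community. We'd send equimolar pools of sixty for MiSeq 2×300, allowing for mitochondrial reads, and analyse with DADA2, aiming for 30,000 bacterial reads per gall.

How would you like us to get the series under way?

DNA from a milled gall will be mostly grape, with plastid and mitochondrial ribosomal genes probably far outnumbering bacterial ones. Some bacteria may resist lysis, and phenolics may follow the DNA into the eluate, but bead-milling and an inhibitor-removing plant kit address both reasonably. Qubit normalisation will mainly equalise host DNA, leaving some reactions with little bacterial template. The blanks should expose the reagent contaminants that then become prominent.

At amplification, the only barrier to chloroplast DNA is one mismatched base at the reverse primer's 3′ end. That works when the polymerase stalls at a mismatch. KAPA HiFi, however, has a strong proofreading exonuclease, and ordinary desalted oligos have no protection against it. The enzyme can remove the discriminating base and extend the shortened primer along the chloroplast template, so plastid products can accumulate almost as though the primer were universal, although not every lab has found this loss of discrimination. Hot-start chemistry only delays this activity until cycling begins. Neither the mock community nor the blanks would reveal the failure, because neither contains chloroplasts.

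Plastid amplicons are close enough to bacterial ones in length to survive AMPure cleaning, receive indexes and take their share of each pool. As a rough estimate, a run would give 250,000 to 300,000 usable reads per gall, so the target requires at least a tenth to be bacterial. With mitochondria already taking a share, unsuppressed plastids could push many galls well below that. Host sequences can be discarded after DADA2, but the lost depth cannot be recovered.

Proofreading is very likely to undermine the chloroplast exclusion, although the cost depends on bacterial load. The series should therefore start with two changes. First, order the reverse primer with phosphorothioate bonds at its last two or three 3′ linkages, so that the discriminating base resists removal. Second, sequence a few representative galls with that primer and KAPA HiFi, confirming that the bacterial fraction supports pools of sixty before processing the remaining samples.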